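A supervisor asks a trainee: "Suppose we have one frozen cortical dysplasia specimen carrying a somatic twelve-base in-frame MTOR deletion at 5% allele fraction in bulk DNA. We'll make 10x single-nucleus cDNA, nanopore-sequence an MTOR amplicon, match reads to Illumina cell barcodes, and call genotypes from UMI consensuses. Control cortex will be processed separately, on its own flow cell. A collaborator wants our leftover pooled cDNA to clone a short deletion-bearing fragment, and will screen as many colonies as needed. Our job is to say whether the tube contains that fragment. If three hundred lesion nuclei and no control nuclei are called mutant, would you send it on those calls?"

I would start with what could produce three hundred calls if the tube held no deletion-bearing molecules. Nanopore reads are prone to indels, and systematic errors can survive a UMI consensus, but these are mostly short and concentrated in homopolymers. Repeatedly losing exactly the twelve bases already known to be deleted in bulk DNA is a very different event. A sequence-driven artefact of PCR or basecalling should also appear in the control, even on another flow cell. Meanwhile, a 5% allele fraction implies that about one cell in ten is heterozygous, so real mutant transcripts are expected.

Ambient RNA, PCR chimeras and barcode mismatches are more serious possibilities, and a separately processed control cannot reveal them because it has no mutant molecules to misassign. They could make many of the individual nuclear calls wrong. However, each works by attaching a real deletion-bearing sequence to the wrong barcode. Even tenfold inflation would leave about thirty original mutant molecules, and our collaborator does not care which nuclei supplied them.

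Could we have used up those molecules in the aliquot we sequenced? The pooled 10x cDNA has already been through roughly a dozen PCR cycles, so each captured molecule should be represented by hundreds of copies or more. Any ordinary leftover volume will retain them. Incomplete coverage of the long MTOR transcript would matter for a full-length clone, but the request is for a short fragment, and our amplicon shows that the relevant region is present in this pool. Mutant clones may be a small minority, but even one in several hundred is acceptable to someone who will screen as many colonies as needed.

So yes, I would send it on those calls. There is very little risk that the tube lacks the fragment.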